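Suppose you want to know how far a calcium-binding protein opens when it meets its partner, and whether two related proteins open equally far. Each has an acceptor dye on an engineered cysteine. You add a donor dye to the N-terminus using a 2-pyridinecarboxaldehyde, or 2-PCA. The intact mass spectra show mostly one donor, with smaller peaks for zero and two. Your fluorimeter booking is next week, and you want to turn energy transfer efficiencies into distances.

Those distances depend on where the donor sits and whether it is still attached. Your spectra establish neither. A 2-PCA can leave durable adducts at places that are neither the terminus nor a lysine. If a doubly labeled molecule sheds its terminal dye, it has the perfect mass and reports the wrong distance.

So, above all, try several reagents on each protein, because neither related proteins nor related reagents reliably behave alike.

First, check that the termini are free. Proline at position two rules out 2-PCAs and triazolecarbaldehydes. Otherwise, take a couple of 2-PCAs and a triazolecarbaldehyde. You can add an oxazoline, 2-ethynylbenzaldehyde, or benzaldehyde with cyanoborohydride, remembering that those three also attack lysines.

Second, give small portions of 50 µM protein 100 equivalents of reagent, or 10–25 for ethynylbenzaldehyde. Allow 23 hours at 37 °C in pH 7.5 phosphate.

Third, measure masses on either side of a 24-hour dialysis at 4 °C. A peak 18 Da above the dehydrated 2-PCA product warns of misplaced label.

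Fourth, divide the singly labeled signal by all the protein signal, unlabeled included. Tally multiple labels separately. If they persist, map the singly labeled material by digestion and tandem mass spectrometry, or drop that reagent.

Fifth, rehearse your week of waiting at storage and measurement temperatures, under dialysis, since reattachment hides decay. Loss is one minus the ratio of current to starting labeled fraction. Two days in the refrigerator might cost nothing or over half your label. If the assay is rich in protein, also challenge with 1,000 equivalents of dipeptide.

Finally, pick for each protein whatever preserves the most correctly placed single label on measurement day, and retest with the real dye. Our knowledge rests on few proteins and simple payloads, so nobody can give you a failure rate. Once your own conjugates pass, calculate your distances.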